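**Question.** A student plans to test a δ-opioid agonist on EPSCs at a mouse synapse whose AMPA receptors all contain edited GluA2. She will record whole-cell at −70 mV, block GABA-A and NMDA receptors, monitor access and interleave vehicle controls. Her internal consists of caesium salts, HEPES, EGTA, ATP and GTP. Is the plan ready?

**Model answer.** Dialysing a cell can strip away an inhibitor and so pre-empt a drug that counteracts it. In CA1 pyramidal cells, polyamine loss can inflate EPSCs and mask δ-agonist enhancement even at −70 mV. Work there calls for 100 µM pipette spermine and, because labs' results conflict, a comparison with spermine-free cells.

That problem requires calcium-permeable AMPA receptors for the polyamines to restrain. All of this student's receptors contain edited GluA2, which makes them largely insensitive, so washout has no appreciable block to remove. She can proceed with her usual internal and compare drug with vehicle as planned.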